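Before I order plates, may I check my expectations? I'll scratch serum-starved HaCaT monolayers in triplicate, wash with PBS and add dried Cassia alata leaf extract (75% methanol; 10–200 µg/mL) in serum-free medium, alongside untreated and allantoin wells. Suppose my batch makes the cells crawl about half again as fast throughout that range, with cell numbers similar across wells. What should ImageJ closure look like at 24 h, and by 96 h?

Serum-starved HaCaT cells in serum-free medium divide slowly, so the gap will close mostly by the two sheets crawling inward. While there is open space, the area covered is roughly proportional to edge speed. With similar starting widths, cells moving half again as fast should therefore give about 1.5 times the percentage closure, calculated as the starting area minus the remaining area, divided by the starting area.

With a crude leaf extract at up to 200 µg/mL, I'd briefly wonder about toxicity. To distort closure, it would have to kill or detach enough cells to thin the sheet or stall its edge. But you're supposing similar cell numbers across wells and faster crawling at every dose, which leaves little room for that. Cell loss would also tend to hold the gap open, so it wouldn't account for faster closure.

The absolute figures depend on your scratch width and baseline speed. As a rough example, if each untreated edge advances 4 µm an hour into a 600 µm gap, the controls will be about 32% closed at 24 h and the treated wells about 48%. At steady speed, the treated gaps would meet at around 50 h and the controls at around 75 h, although both may slow after days without serum. Once the treated wells reach 100%, the controls can only catch up, so the earlier images will show the size of the effect best.

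At 24 h, then, expect about 1.5 times the untreated closure, roughly 45–50% against 30%, and much the same from 10 to 200 µg/mL, with allantoin probably also ahead of untreated. By 96 h, the extract wells should be closed or nearly so, with the untreated wells either closed too or showing a narrow remaining gap.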